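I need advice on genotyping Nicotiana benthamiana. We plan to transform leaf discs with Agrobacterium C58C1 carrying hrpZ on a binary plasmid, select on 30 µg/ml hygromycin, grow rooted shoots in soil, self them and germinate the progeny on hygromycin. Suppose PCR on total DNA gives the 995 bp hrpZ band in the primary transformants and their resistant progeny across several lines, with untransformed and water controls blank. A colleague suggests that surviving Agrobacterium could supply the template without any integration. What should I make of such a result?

Let's start with what PCR on total DNA assumes, which is that the template belongs to the plant. Our primary transformants don't guarantee that. They grew from tissue soaked in Agrobacterium, which can survive counterselection and persist in regenerated shoots. A few bacteria carrying the binary plasmid could give the same 995 bp band, and neither blank control would reveal them. For that generation alone, our colleague has a fair point.

Now we follow the bacteria into the progeny. They would have to persist through growth in soil, reach the seed, survive the usual surface sterilisation and colonise seedlings at detectable levels, all while retaining the plasmid. Seed carriage isn't impossible, but it is uncommon, and we would need it repeatedly across several lines.

We also have a second observation to explain, because those seedlings grow on hygromycin. That calls for resistance expressed in their own cells, which sparse bacteria are very unlikely to substitute for. Unintegrated T-DNA would be lost through cell division long before the next generation. An occasional selection escape is possible, but escapes that also carry bacteria, line after line, are far less plausible than inheritance of a T-DNA containing both the marker and hrpZ.

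So we should read this result as good evidence of stable, heritable integration of hrpZ, with the progeny carrying the argument. Counting resistant and sensitive seedlings should give about 3:1 for a single locus, or more resistant seedlings with several loci. If our colleague wants a direct check, PCR for a bacterial gene outside the T-DNA, such as virG, should be negative in the progeny. Expression of HrpZ remains a separate question.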